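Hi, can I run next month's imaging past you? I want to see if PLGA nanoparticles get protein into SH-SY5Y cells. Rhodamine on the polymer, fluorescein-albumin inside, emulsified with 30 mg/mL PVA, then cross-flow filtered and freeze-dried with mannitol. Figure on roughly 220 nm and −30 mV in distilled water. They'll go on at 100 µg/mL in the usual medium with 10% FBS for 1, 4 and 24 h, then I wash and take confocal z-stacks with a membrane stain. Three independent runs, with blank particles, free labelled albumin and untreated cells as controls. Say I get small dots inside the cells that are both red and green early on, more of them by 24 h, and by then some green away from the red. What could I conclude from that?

I'd first ask whether particles measured in water stay dispersed in medium, since salt screens their charge. But residual PVA provides steric stabilisation that survives salt, and serum proteins usually help. Aggregation would have to dominate to change the interpretation, and I'd then expect large clumps on the cells instead of small internal dots. Sizing the reconstituted particles in medium would confirm this cheaply.

Next I wonder whether the two colours can be compared fairly. Fluorescein dims in acidic endosomes and can self-quench inside particles, while rhodamine is much less sensitive to pH. Those effects won't cancel in a green-to-red ratio, so I wouldn't calculate a percentage released. Acid quenching hides green, though, so it wouldn't create green away from red.

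Could that separate green be albumin that leaked outside and was taken up independently? Your free-albumin control tests this, provided the dose and imaging settings match. If it is much dimmer, leakage is an unlikely explanation. Blank rhodamine particles and untreated cells cover bleed-through and autofluorescence.

With those controls clean, I'd conclude that the particles carry albumin into SH-SY5Y cells and accumulate over 24 h, since the z-stacks place both labels together inside the membrane. The later separation is consistent with some cargo being released intracellularly. I wouldn't claim intact protein or cytosolic delivery, because the green could be labelled fragments or still be within vesicles.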